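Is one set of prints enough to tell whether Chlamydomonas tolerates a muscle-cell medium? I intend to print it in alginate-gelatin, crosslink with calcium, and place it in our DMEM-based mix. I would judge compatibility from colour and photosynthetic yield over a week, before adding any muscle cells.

One set could make a harmful transfer look like an unsuitable medium. Strontium-crosslinked Scenedesmus placed directly in an RPMI blend loses detectable photosynthesis within four days. Five minutes in its own medium first prevents this, whereas rinsing is insufficient. Your combination needs its own test.

Split one batch into direct transfer, an immediate five-minute algal-medium soak before transfer, and algal medium throughout, with at least three prints each. Compare on days four and seven. If the algal-medium control fails, troubleshoot and repeat. If it alone grows, test your mix. Skip soaking if both transferred groups thrive equally, and adopt it if soaked prints do better.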